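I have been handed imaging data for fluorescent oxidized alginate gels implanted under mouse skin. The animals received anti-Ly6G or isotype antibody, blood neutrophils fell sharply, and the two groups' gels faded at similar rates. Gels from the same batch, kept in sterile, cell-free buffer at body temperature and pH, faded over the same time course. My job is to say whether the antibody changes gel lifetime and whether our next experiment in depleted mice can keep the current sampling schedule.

The gels disappear just as quickly in buffer with no cells present. That fits the material, since partial oxidation during manufacture makes alginate susceptible to hydrolysis. Water alone accounts for the pace seen in the animals.

I would distrust an unchanged curve if the gel needed cell-derived oxidants to break down, as hyaluronic acid can. In that case, a few neutrophils escaping the antibody might do the whole job, and I would want oxidase-deficient mice and ablation with recovery before calling them dispensable. Here there is no extra loss in the animal for surviving cells to explain. The ordinary comparison will do.

I will begin by subtracting background and dividing each gel's fluorescence by its own early baseline. I will confirm that exposure settings and regions of interest were consistent, then plot every animal separately.

Next I will find each time to 50% signal by interpolating between the neighboring measurements, noting any initial plateau. Where a mouse carries two gels, I will average them so that the mouse remains the unit of analysis.

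Then I will calculate the difference in mean half-life between antibody and isotype groups, with a 95% confidence interval. I will judge that interval against the spacing of our sampling days, since the practical question is whether any plausible shift would move a harvest. If the interval is wide, I will say that the estimate is imprecise.

I will process the buffer curves identically and show them on the same axes, with the blood counts alongside to document the treatment.

Provided the interval is narrow enough, my report will say that neutrophil depletion did not appreciably alter gel lifetime and that the cell-free curves support hydrolysis as sufficient to explain the loss. We can keep the current schedule for this formulation, and I see no reason to request additional animals.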